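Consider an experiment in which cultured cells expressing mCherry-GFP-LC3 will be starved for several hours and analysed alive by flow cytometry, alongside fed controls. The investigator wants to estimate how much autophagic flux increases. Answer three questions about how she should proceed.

Why might red/green mislead her? Both colours can fall almost equally, as in MCF-7 after six hours of starvation. Whether the red is degraded or less is made, the shared decline cancels.

What should she check? Outcomes depend on the laboratory, so she should examine each channel in her own fed and starved cells, with and without bafilomycin A1.

Which score should she report? Constant red permits the ratio. If bafilomycin-sensitive red loss flattens it, she should report 1 − L/N for each colour, where L and N are starved/fed mean intensities for her reporter and for identically treated mCherry-GFP cells lacking the LC3 fusion.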